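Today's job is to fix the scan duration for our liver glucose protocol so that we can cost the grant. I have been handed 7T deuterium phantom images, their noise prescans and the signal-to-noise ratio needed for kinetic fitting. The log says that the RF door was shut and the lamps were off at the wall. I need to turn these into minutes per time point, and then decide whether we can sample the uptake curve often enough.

My estimate inherits whatever noise that room contained, and dark lamps can still have live drivers. An on/off comparison would hide their constant contribution. Once facilities confirms it is safe, I will isolate the lighting at its breaker, perhaps in the technical room, and repeat noise-only phantom scans in all three states at fixed gain and bandwidth. Dividing the wall-off standard deviation by the breaker-off value gives R, and isolation divides the required averaging time by R². No saving is guaranteed. If R is repeatably above one, I will budget for, and require, breaker-off scanning.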